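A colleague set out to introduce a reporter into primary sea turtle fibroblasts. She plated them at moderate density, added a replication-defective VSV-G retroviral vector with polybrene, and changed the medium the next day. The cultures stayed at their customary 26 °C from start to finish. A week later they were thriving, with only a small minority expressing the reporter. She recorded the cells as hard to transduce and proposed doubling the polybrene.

Her conclusion is premature, because the vector was only tried in the cold. Keeping the cells at 26 °C avoids heat stress, but it costs a good deal of delivery. The likely reason, still unproven, is that the vector's enzymes are suited to mammalian body heat. Extra polybrene would risk toxicity without addressing this.

She should repeat the procedure at biosafety level 2 with one change: once the vector is on, the plate goes into humidified 5% CO₂ at 37 °C for 12–20 hours. Fresh medium and a return to 26 °C follow. Such fibroblasts can keep growing long after a brief warm spell, although that does not justify continuous warm culture.

As support for the practice is limited, I would have her run replicate plates at 26 and 30 °C too, with identical vector batch, dose and timing. Each temperature needs vector-free controls with and without polybrene. After scoring at three days and at five to seven, she should keep the condition that produces the most viable, dividing, reporter-positive cells.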